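Does equal treatment give equal access? Nematode larvae must have their outer cuticle partly digested before antibodies can stain the cells inside. For unknown reasons, apparently normal strains need very different digestion times. A period that suits one can leave another sealed and falsely negative.

Whole mouse embryos pose a related problem. An RNA probe can reveal a gene's activity in the limbs yet miss it in the dense jaw, where frozen sections show it, possibly because the probe enters poorly. In both cases, success on accessible material cannot vouch for less accessible material.

Consider a worked case.

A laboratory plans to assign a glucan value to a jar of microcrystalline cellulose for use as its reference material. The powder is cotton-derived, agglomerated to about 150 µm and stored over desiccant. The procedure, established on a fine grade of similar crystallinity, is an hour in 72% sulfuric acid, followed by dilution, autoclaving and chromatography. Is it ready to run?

The exposure time has been borrowed from a sample that is easier to enter, so some of the new one may go untouched. The fine grade resembles the quickly digested strain or the limb, while the agglomerates resemble the stubborn strain or the jaw. The assigned value could be too low, flattering every later recovery calculated from it.

The plan needs revising. Certain coarse grades leave residue after an hour despite unremarkable crystallinity, probably because acid soaks in slowly. Ball-mill and dry the powder, then swell triplicate 5 mg portions in 50 µL of acid for four hours at room temperature. This can release considerably more glucose without noticeably harming xylose or mannose. Since the timing is thinly supported, run one-hour portions and the fine grade alongside. Rising glucose with steady minor sugars would show that an hour is inadequate. Total the polymers against dry mass and report the gap, which can still reach 6–7%.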